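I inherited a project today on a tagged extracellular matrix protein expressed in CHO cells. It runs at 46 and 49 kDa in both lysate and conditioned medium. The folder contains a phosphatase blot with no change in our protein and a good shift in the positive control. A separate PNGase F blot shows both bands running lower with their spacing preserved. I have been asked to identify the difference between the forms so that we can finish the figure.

The routine move would be to cross off phosphate and N-glycans and hunt for a cleavage site, but that assumes each digest gives a complete answer alone. The PNGase F shift tells me this protein is N-glycosylated, and such a pair can persist until it gets both enzymes. Sugars might mask the mobility change, or sugars or folding might protect the phosphate. The positive control only tells me that the enzyme works. I need to try it on deglycosylated material.

I will prepare lysate and buffer-exchanged medium with EDTA-free protease inhibitors and no phosphatase inhibitors. I will heat each in 0.5% SDS and 40 mM DTT, cool it, and dilute it into a phosphate-free buffer with 1% NP-40. Each then gets split into four tubes: mock, phosphatase only, PNGase F only, and both. PNGase F goes first, followed by lambda phosphatase with 1 mM manganese chloride. Every tube gets the same buffers and incubations.

My gel must resolve the smaller, deglycosylated forms. I will load PNGase F alone next to the double digest, since the answer lies in the spacing in those lanes, and I will judge lysate and medium separately.

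If PNGase F alone now merges a pair, N-glycans explain it. If merging takes phosphatase, phosphorylation is the likely cause. If a complete double digest leaves two bands, cleavage, O-glycosylation, and alternative initiation move up my list, though resistant phosphate stays on it.

Degradation of one form could fool me, so I will check that any merged band retains roughly the summed signal and that phosphatase inhibitors block merging. A Phos-tag gel of deglycosylated material could then confirm it.

Support for this behavior is thin, so I cannot predict the outcome, and my result will apply only to our tagged construct. For now, the legend will say that phosphatase did not alter the glycosylated protein's mobility and that phosphorylation remains unresolved.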